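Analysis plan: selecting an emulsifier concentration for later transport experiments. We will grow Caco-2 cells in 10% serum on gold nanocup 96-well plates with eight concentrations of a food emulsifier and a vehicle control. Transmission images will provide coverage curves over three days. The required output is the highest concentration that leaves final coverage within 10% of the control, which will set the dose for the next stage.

The dose limit requires a strong, stable control signal. Because nanocups detect only closely apposed cell material, lightly seeded bare gold could make poor attachment look like inhibition. We will therefore use a polyethyleneimine (PEI) coat and 20,000 cells per well.

Sample and blank wells will receive 50 µL of sterile PEI at 100 µg/mL for two hours at 37°C, followed by two sterile water rinses to prevent toxicity. Baselines will be recorded in warm medium at each emulsifier concentration. Cells will then be seeded in 100 µL of corresponding medium and imaged at 15-minute intervals for 72 hours.

Using the channel that best tracks sucrose standards, we will subtract mean cell-free background from each pixel and express covered area relative to vehicle. Blanks must remain flat, and staining must confirm control coverage.

Evidence for PEI is inconsistent across laboratories, so a pilot will check it against bare gold. Collagen wells will test whether PEI masks the emulsifier's effect. Barrier integrity will be measured separately before transport work begins.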